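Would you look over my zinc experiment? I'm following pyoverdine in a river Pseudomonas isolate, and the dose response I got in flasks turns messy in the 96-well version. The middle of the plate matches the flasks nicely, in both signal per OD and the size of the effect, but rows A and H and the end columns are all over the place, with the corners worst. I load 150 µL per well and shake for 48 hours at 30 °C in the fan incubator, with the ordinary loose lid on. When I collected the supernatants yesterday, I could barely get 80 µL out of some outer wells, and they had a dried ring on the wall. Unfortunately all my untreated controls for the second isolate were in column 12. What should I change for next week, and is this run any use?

This is evaporation, and the middle of your plate is still usable. Falling from 150 to 80 µL nearly doubles the concentration of zinc and medium, and also changes aeration and the optical readings. The dried rings and bad corners are typical of a loose lid in a fan incubator.

For this run, exclude the whole perimeter by position, including wells that look reasonable, and analyze the inner 60 wherever they have their own controls. Check that rows B and G and columns 2 and 11 agree with the center. The second isolate has no valid untreated control, so it needs repeating. Its interior wells can show the trend among zinc doses, but a volume correction won't rescue column 12, because those cells grew under different conditions.

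Next week, fill the outer 36 wells with 200 µL of sterile water and use only the interior. Two isolates at six zinc levels, including zero, in quadruplicate take 48 wells, leaving 12 for medium blanks. Scatter controls and doses across those positions, and change the layout for each of three independent runs.

Secure the lidded plate in a roomy plastic box with wet paper towels, leave a small vent, and keep it away from the fan. A breathable membrane under the lid can also even out losses, but avoid airtight film, since oxygen limitation changes growth and pyoverdine production. Keep the volume, shaking speed and timing as they are, because they already reproduce your flasks.

Before then, shake a plate containing 150 µL of dilute dye per well in the box for 48 hours and measure what remains in the corner and center wells of the inner block. Aim for losses under about 10%, with no positional pattern. If the second ring still dries, fill that with water too and use the central 32 wells, with one plate per isolate and untreated controls on each.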